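Does adding a reagent mean that it has arrived? Nematodes unable to make a fatty acid can fail to develop even with that acid in their food, whereas an equal dose of its methyl ester helps, possibly by passing through membranes more readily. Measuring the lipid or its products in washed worms tests delivery. Wherever an agent has a barrier to cross, a negative needs evidence from the far side.

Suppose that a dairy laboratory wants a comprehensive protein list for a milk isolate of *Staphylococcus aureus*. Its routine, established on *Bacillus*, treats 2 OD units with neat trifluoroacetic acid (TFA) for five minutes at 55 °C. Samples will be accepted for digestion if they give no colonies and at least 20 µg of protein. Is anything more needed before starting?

Here too, treatment is being taken as proof of access, with a bacterial wall in place of the worm's membranes. The acceptance tests look like evidence from inside, but a cell can die without giving up all its proteins, and a bulk assay cannot say which ones came out. In *S. aureus*, TFA can satisfy both tests and deliver about a third of the peptides obtained by bead-beating, possibly because the wall is incompletely broken. A partial list would be accepted as comprehensive.

The laboratory should change its lysis and make peptide identifications its test of success. Unlike the worms, these cells call for force. Beat each pellet in 500 µL of buffered 8 M urea with 0.1 mm silica beads, using three 45-second cycles at 6.5 m/s and 90-second rests. Return to TFA only if it reaches similar depth on this isolate, compared in triplicate at equal peptide loads with match-between-runs disabled.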